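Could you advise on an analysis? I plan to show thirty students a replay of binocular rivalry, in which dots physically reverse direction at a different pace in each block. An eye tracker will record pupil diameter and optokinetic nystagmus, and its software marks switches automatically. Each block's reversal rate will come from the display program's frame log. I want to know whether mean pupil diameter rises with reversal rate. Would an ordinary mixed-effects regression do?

Yes, run the regression as planned. Divide each block's logged reversals by its duration, remove blinks and lost samples from the pupil trace, and average what remains. Regress that mean on reversal rate, allowing each student their own intercept and slope. Keep luminance constant and counterbalance block order, as in any pupil experiment.

Extra work is needed when the rates are inferred from the eyes. At least one nystagmus detector gives too many switches at slow rates and too few at fast ones, even though it correlates strongly with reference counts. Had your predictor come from the software's marks, you would first have plotted it against the known reversals, because a squeezed rate axis would distort your slope.

Your predictor comes from the frame log, which records exactly what the screen did. Neither it nor the block's mean pupil diameter depends on a detected switch, so calibrating the detector would change nothing in this result. Use the logged rates and report the slope with its confidence interval.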